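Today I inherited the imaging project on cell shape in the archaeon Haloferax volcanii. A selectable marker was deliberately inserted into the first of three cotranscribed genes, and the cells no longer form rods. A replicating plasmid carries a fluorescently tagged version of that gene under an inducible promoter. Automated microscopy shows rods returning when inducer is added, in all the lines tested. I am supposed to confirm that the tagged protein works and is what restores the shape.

Dependence on inducer looks persuasive, but what is that promoter driving? The marker may have silenced genes two and three, and the interrupted gene still shares sequence with the plasmid. One crossover past the marker would put my inducible promoter ahead of the whole operon. Rods could then follow induction even with a useless fusion. Haloferax recombines readily, although I know of only indirect bacterial evidence for this kind of false rescue. I will have to look for myself.

Imaging more lines will not help, since they could all have recombined. A tag-only vector has no homology to this gene, so it cannot answer the question either.

My priority is to split each imaging culture and extract RNA from half. I will run RT-qPCR for genes two and three in the parent, mutant, empty-vector strain and fusion lines, with and without inducer.

Next comes DNA from the fusion lines. Chromosomal primers lying outside the cloned stretch will reveal whether a double crossover has removed the marker. Pairing a vector primer with a chromosomal one will test for integration. Growth under selection and recovery of free plasmid would both be compatible with an integrated copy.

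Then I will put the results side by side. If rods appear with the locus unchanged and the later genes silent, the fusion suffices. If those genes come back on, I cannot say how much of the rescue belongs to it.

In that event, I will build an unmarked in-frame deletion, express the fusion from a distant site with minimal shared sequence, and repeat the expression measurements. I will also search our collection for an equally polar insertion that spares the first gene's function. Normal rods in that strain would argue that the first gene matters, though the tag would still need its own test.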